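Can a working reagent fail a test simply by being slow? Leaves given genes for the bioplastic PHB can look unproductive when fluorescent reporters peak, at three to five days. Polymer apparently builds gradually, and is measurable on day thirteen after a second delivery.

Fly S2 cells finish dividing if given MG132 as their chromosomes separate, although that timing arrests some human cells. Probably because of slow uptake, they need it 30–60 minutes earlier. Both false negatives come from allowing only the time that a faster case needs.

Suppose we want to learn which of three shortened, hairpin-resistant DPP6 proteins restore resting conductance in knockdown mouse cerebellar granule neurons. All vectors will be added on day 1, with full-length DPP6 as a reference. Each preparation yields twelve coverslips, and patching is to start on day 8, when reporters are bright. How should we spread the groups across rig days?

This schedule also takes its cue from the quickest event, so slower effects will be caught incomplete. Fluorescence is again the early signal, while the knockdown phenotype lags like the polymer or the arrest. With little deficit to restore, active and inactive proteins could look alike.

Unlike the fly remedy, earlier dosing may not suffice, since neuronal age may matter. On one laboratory's evidence, these cells are still changing at days 8–10 and show a much stronger knockdown effect after stabilising, which same-day controls cannot substitute for.

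1. Book days 14–18 from plating, and arrange feeding and spare coverslips.
2. Confirm repetitive firing and stable resting properties in control-vector cells.
3. Interleave control, knockdown and all rescue groups within that window.
4. For more cells, add preparations instead of earlier days.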